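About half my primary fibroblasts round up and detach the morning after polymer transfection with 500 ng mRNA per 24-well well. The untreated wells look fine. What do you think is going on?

Most likely the cells are getting too much polymer. Cationic polymers damage membranes, primary fibroblasts are fairly sensitive, and 500 ng with its accompanying polymer can be a heavy dose in that well size, especially overnight. I'd drop to 100 to 250 ng at the same ratio and replace the medium after four hours. Have the cells about 80% confluent, since sparse cultures take more per cell, and keep serum present if your reagent allows it.

The close second is an innate immune response to the mRNA. Fibroblasts respond strongly to unmodified RNA, dsRNA contaminants and uncapped transcripts, and can shut down translation and die on just this timescale. If your RNA is unmodified or homemade without dsRNA removal, this becomes my first suspect. The fix is Cap 1, N1-methylpseudouridine mRNA with low dsRNA content. If it encodes something other than a reporter, the protein itself could also be responsible.

To tell these apart, run 125, 250 and 500 ng on one plate, alongside polymer alone, a mock with only the buffer and medium changes, and a good commercial modified GFP mRNA at 500 ng. If the commercial RNA is tolerated and yours isn't, the problem is your RNA or its product. If both kill, and polymer alone does too, blame the polymer, bearing in mind that free polymer can be harsher than complexed polymer. Damage in the mock points to handling or time without serum. Look at four hours as well, since early rounding favors polymer toxicity, while an RNA response usually takes longer to show. IFIT1 or IFNB1 qPCR at about six hours can confirm that response.

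If your polymer is lipid-modified, check particle size before cutting the polymer to RNA ratio, since low ratios can form aggregates that may settle onto cells and be more toxic.

When you add the complexes, dilute them into warm medium first so that no patch gets a concentrated dose. A bare spot where the drops landed is a giveaway. If lower doses spare the cells but express too little, switch to MessengerMAX or electroporation, both of which work well in primary fibroblasts.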